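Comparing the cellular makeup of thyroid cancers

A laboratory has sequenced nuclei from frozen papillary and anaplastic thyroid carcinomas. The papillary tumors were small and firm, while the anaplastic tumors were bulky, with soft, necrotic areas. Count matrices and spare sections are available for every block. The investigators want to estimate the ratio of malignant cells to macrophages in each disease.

This ratio depends on which nuclei survive quality control. Tissue that was dying in the patient can yield mitochondria-rich nuclear profiles, including much of the malignant population. The customary 5% mitochondrial cutoff could remove most of an anaplastic sample and create a false difference between the diseases.

Correct ambient RNA, remove doublets and start with floors of 500 UMIs and 300 genes. Calculate 100 × mitochondrial UMIs / total UMIs, discarding only nuclei above about 50%. Normalize with SCTransform, regressing out this percentage, and cluster without integration first. Subcluster any mitochondria-rich group, identifying its members by lineage markers, proliferation markers and inferred copy number.

Next, establish where the death occurred. A RIN of at least 7 and adequate counts argue against degradation. Cleaved caspase-3 staining or a sharply bounded mitochondria-rich region in spatial transcriptomics is stronger evidence, because neither requires isolating nuclei.

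Count the supported populations and drop low-complexity clusters without a lineage. The 50% ceiling rests on little evidence, so report each ratio with and without the mitochondria-rich nuclei.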